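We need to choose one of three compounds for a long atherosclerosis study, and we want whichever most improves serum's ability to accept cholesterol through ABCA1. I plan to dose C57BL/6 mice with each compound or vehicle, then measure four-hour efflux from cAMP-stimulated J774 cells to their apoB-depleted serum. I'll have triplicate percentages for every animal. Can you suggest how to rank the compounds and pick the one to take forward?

Add unstimulated wells for every serum, and rank on the efflux that cAMP adds. In your assay this is two percentage points or less, at most about a fifth of the total, so ranking stimulated totals could select a compound that only raises the much larger remainder.

Prepare labelled cells with and without 16-18 hours of 0.3 mM cpt-cAMP. Give both sets the sera in triplicate, serum-free blanks and lipid-free apoA-I on the same plate. Accept plates where cAMP raises apoA-I efflux severalfold, and troubleshoot those where it barely does.

Convert each well to 100 × medium counts / (medium + cell counts) and remove its condition's blank. For each mouse, subtract unstimulated from stimulated efflux, retaining negative results. The compounds may differ by only a fraction of a point, so size the wells and groups from pilot variation.

Tabulate both totals and the increment, and compare each compound with vehicle using mice as replicates. Advance the one with the largest convincing gain in the increment. If none beats vehicle, hold off on the long study.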